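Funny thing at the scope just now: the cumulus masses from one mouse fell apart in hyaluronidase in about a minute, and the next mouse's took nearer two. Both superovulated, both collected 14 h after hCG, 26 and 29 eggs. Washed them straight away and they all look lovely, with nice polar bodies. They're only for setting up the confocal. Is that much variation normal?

Yes, that's normal. One to two minutes is well within the usual range at around 0.3 mg/ml hyaluronidase, and small differences in cumulus expansion, drop temperature or how much you swirl the dish easily account for it. With good yields, healthy-looking eggs and a prompt wash, you have nothing to change, so go ahead and use both batches for the confocal.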